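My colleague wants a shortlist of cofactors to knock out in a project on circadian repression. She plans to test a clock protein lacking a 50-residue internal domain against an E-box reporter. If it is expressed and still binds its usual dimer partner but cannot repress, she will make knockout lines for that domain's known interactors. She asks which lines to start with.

The shortlist is premature, because it assumes the lost activity belonged to the lost residues. Large deletions can also shut down an intact neighboring segment while expression and another function persist. The evidence comes from one activity of adenoviral E1A in reporter assays in one cell line. If her protein does likewise, she could spend months knocking out the wrong genes.

I recommend that she first span the domain and both flanks with abutting deletions of 10 to 25 residues, against wild-type and vector controls, switching to surface substitutions in any compact fold. She should also truncate from both ends and see whether a tagged fragment without the domain represses with unchanged specificity. Any small deletion that fails, particularly between domains, needs an equally long scrambled replacement, tested separately for repression and binding. A function that returns probably needed only the distance.

If the fragment works and contains the only sensitive stretch, located in a flank, she should seek that flank's partners. Otherwise she should look for support from the internal deletions and replacements. Hold the guide RNA order until the map is done.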